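"Human-specific," you might say of an antibody that blocks the human cell-death protein BAK but fails against the mouse version. Yet both were pre-incubated on ice, and the mouse protein binds more slowly, possibly because a loop obstructs the site. Warm that step and inhibition appears. Whenever candidates work best under different conditions, a single test condition helps to pick the winner.

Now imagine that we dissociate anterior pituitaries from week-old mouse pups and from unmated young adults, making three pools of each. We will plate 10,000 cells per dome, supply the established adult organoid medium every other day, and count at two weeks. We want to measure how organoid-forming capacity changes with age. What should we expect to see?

Once again, conditions that suit one candidate are being imposed on another, which may fall well short of its potential. Read adult medium for ice, and pup cells for mouse BAK. Expect the pups to lead by an unconvincing margin, inviting the false conclusion that capacity barely changes.

What no antibody could tell you is that this handicap comes from too many supplements. The rich adult recipe holds neonatal outgrowth down. In a pared-back medium, pups can outyield adults by tens of times while adult counts stay about level, though that size rests on limited evidence. So split each pool between complete medium and base containing only RSPO1, EGF, p38 inhibitor and cholera toxin. Confirm that the adults lose nothing, and take your principal age comparison from the four-factor cultures.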